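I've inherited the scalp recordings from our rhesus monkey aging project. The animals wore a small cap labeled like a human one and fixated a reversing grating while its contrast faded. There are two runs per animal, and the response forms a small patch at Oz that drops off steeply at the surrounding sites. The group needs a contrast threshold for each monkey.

What I need is signal relative to noise at the faint steps. A whole-head reference would retain the background common to the occipital sites and could add chewing artifacts. With a peak this narrow, a local difference should cost proportionally less response than noise. I'll fix bad channels, then reference to the mean of Oz, O1, O2, POz and Iz, giving a rough Laplacian at Oz. Smaller voltages won't worry me if z-scores rise. I'm extrapolating from humans, so I'll compute z-scores and agreement between runs both ways before committing.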